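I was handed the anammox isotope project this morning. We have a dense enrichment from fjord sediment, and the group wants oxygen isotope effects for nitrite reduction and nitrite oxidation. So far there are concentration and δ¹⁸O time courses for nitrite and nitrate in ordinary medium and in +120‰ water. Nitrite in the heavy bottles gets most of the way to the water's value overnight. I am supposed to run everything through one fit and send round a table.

That table could have bias blended into every entry, however good the curves look. Nitrite is exchanging oxygen quickly, and the label magnifies any exchange my model misses, which the isotope effects then absorb. Two waters can't separate trend from scatter, so I'll split each biomass batch across unlabelled, +25, +55 and +110‰ water, in triplicate. I'll fit each bottle alone and plot every parameter against water δ¹⁸O, including the combined nitrate term, E = ⅔εoxidation + ⅓εwater. Even a tight E can drift. I'll pool only if nothing trends, and report persistent drift as model uncertainty.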